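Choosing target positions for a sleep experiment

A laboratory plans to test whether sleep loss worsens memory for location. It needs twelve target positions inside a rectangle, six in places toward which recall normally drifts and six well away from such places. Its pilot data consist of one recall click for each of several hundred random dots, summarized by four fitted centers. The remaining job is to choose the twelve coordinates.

Map the full density of attraction before choosing targets. A four-prototype fit can omit attractors, even with its centers moved to the corners, so a supposed control could sit on one.

Use serial reproduction: relay about 500 random dots through roughly 20 people each, every answer becoming the next stimulus, until the distribution stabilizes. Smooth with Gaussian kernels near 0.025 of image size, anticipating graded regions along edges and at vertices. Because the number of peaks depends on exposure and smoothing, match the planned viewing time and choose peaks and troughs that persist across kernel widths.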